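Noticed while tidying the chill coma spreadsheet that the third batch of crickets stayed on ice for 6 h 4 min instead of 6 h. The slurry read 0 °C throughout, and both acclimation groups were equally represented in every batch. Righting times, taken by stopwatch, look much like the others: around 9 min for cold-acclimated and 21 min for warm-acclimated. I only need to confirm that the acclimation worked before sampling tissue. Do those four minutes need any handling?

No, keep the batch as it is. Four minutes is about 1% of the exposure, far too little to account for righting times of 9 versus 21 min, and both acclimation groups got the same extra time. Record the actual duration in the spreadsheet, with no correction or exclusion. The cold-acclimated crickets recovered much faster, as expected if acclimation worked, so go ahead and sample your tissue.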